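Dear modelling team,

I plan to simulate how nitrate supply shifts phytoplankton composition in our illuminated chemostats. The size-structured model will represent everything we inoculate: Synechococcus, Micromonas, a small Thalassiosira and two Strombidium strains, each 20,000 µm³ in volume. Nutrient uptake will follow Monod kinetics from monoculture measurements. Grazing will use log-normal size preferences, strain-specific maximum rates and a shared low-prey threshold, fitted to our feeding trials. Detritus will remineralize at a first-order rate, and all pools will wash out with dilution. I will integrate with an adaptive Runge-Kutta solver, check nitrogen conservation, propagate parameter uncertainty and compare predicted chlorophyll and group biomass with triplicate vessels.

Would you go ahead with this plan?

The model can only be as good as its description of what each organism does. Monod uptake ignores nitrogen storage, which matters after nutrient pulses, but it is a reasonable approximation for chemostats near steady state. A ciliate of 20,000 µm³ is roughly 34 µm across, making Synechococcus rather small prey, yet preferences fitted to feeding trials should capture that. Two equally sized grazers may compete until one is excluded, but this could also happen in the vessels, and their separate maximum rates allow the model to represent it.

Treating both ciliates purely as grazers is less secure. Strombidium includes strict heterotrophs as well as species that retain working chloroplasts from their prey, and cell volume does not distinguish them. These vessels are illuminated, and Micromonas is a plausible plastid donor. A strain that retains plastids could cover part of its respiration through photosynthesis, grow more efficiently on ingested food and resist washout at low prey density. Feeding trials measure ingestion and would not necessarily reveal this benefit.

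The resulting error would probably be greatest at low nitrate supply, where prey are scarce, so it could distort the very trend being studied. Retained plastids would also place measured chlorophyll in a compartment that the model treats as unpigmented. Nitrogen would still balance, and propagating parameter uncertainty would not supply the missing process.

One precaution is warranted before fixing the model structure: establish whether either strain retains functional plastids on this diet. After a day or so without prey, washed cells can be examined for persistent chlorophyll fluorescence and photosynthetic activity. A positive strain should be represented as a mixotroph with its own chlorophyll and a light-dependent growth benefit, while two negatives would let the plan proceed unchanged. Whether these particular strains retain plastids is uncertain, but the trait is common enough in the genus to pose a real risk.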